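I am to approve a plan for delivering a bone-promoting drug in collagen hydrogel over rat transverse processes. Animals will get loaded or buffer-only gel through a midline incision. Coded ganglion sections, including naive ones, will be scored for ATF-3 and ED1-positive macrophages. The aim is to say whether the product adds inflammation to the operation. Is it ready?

Most people would worry about biased counting, but the sections are coded.

What bothers me is that every operated animal gets the delivery material. An ingredient shared by both arms can move the outcome without ever appearing in their difference. In HIV killing assays, the virus-reactivating drug alone lowers the readout in some donors, possibly by exhausting responsive cells, and may conceal an antibody's effect.

My shared ingredient is the gel. If it is active, I would acquit the product and overestimate surgical damage.

I can only suspect this of a gel, but buffer-soaked collagen sponge draws macrophages to ganglia and nerves it probably isn't touching. Nor would raised ATF-3 settle things, since surgery alone matches that injury signal with fewer macrophages. I'll require a gel-free group with identical exposure, ATF-3 at day 1, and ED1 counts per area in ganglion and nerve at day 7. Then I'll compare both gel groups against it.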